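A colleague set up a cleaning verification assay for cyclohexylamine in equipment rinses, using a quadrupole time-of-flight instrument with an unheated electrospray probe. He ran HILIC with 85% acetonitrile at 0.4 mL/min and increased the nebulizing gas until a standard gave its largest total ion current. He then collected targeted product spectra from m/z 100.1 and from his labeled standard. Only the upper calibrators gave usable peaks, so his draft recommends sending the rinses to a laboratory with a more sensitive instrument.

The recommendation is premature, because he tuned on all ions and then measured just one. Under these conditions, more gas and faster flow can transfer almost all of an amine's signal to [M+ACN+H]⁺, here 141.1. This happens before mass selection, so high resolution offers no protection.

He should collect full scans through the column and track both absolute intensities while varying gas and LC flow. Strong drying may fail to restore 100.1. If the adduct still dominates, he should isolate 141.1, which could lower his limit severalfold. Staying with 100.1 would call for reducing both flows.

He should quantify and confirm with skeletal fragments, which are more selective than solvent loss, fix the source settings, and calibrate on area ratios to the labeled standard's adduct.

Evidence across compounds and source designs is lacking, so he should compare slopes, matrix factors and rinse concentrations for both precursors and retain the better one. Calibration must reach the required limit, with accuracy within ±20% and a CV of at most 20% there.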